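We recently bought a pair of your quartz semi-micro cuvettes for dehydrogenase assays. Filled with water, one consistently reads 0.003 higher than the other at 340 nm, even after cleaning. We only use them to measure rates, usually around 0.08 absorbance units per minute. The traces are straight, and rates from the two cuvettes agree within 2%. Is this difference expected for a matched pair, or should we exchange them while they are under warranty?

A difference of 0.003 at 340 nm is normal for a matched pair, and there is no need to exchange them. It amounts to about 0.7% in transmission, which tiny differences in the window surfaces or in how each cuvette sits in the holder can produce.

A constant offset also has no effect on your rates, because it shifts the whole trace without changing its slope. A difference in path length would affect rates, but your 2% agreement is within ordinary pipetting and temperature variation, so you can use the two interchangeably. If you ever need absolute or endpoint readings, just zero each cuvette on its own blank.

For the best repeatability, keep the same face towards the lamp and fill far enough that the whole beam passes below the meniscus. Let the assay mix reach temperature before starting, since one degree can change an enzyme's rate by 5% or more. Further cleaning to remove the offset is unnecessary, and a prompt rinse after use, with mild cuvette detergent for protein films, is enough.

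An exchange would be worth raising if you found a crack or leaking seam, or if portions of one NADH solution with an absorbance near 1 repeatedly differed by more than about 1% after separate blanking. Nothing you describe suggests either problem.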